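Anything you attach to a molecule can obstruct the surfaces it works with. Take the A2A adenosine receptor. Put a bulky purification tag on its tail inside the cell, and it still binds blocking drugs normally, but needs far more activating drug to signal. The tag probably impedes the G protein that relays the message.

Or take the guide RNA that directs Cas13 to transcripts for imaging. A dye at the end that the protein grips can wipe out labelling, probably through faulty folding or recognition. At the free end, it improves the picture. For both molecules, the question is whether the label crowds something essential.

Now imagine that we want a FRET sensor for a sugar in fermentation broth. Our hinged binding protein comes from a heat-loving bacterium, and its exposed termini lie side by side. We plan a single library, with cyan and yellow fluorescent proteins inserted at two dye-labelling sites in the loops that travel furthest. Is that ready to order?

Notice that we have chosen the busiest places for the biggest labels. Bulk in such places can leave a molecule present but disabled. Our loops are the receptor's tail, our fluorescent proteins are its tag, and folding or closure is what we might lose. We could get a nearly empty screen and blame the scaffold. For this protein that is only a suspicion, testable by comparing binding and closure with and without the insertions.

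I would change the order. Sites that hold dyes may reject entire proteins, whereas adjacent termini can give good sensors, probably because the fluorophores turn relative to each other. Termini outperform loops in the ADP-binding protein ParM, which makes them a first choice, though no guarantee. Order terminal fusions crossing five donors with five acceptors, including circular permutants. Look for reproducible, opposite peak changes on adding sugar, and reserve loop insertions for if that library fails.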